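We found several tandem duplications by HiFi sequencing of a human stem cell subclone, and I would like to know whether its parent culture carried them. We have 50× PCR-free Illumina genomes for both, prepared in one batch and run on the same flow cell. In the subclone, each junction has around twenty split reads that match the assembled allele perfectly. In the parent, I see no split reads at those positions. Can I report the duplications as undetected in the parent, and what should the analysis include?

Go ahead with a standard paired comparison, and report the duplications as present in the subclone and undetected in the parent.

Missing split reads are hard to interpret when a known duplication has never shown up in short reads. Its junction might resemble the reference or, more often, be distinctive but poorly sequenced. Separating those causes takes measurements of distinctiveness and error-free coverage on an accurate allele. Your subclone removes that concern, because these very junctions produce plenty of perfect split reads under the same preparation and run conditions. A parent carrying them at a similar frequency should show them too.

1. Confirm sample identity using shared SNP genotypes, as you would for any paired analysis. A swapped parent would make inherited variants look new.

2. Process both genomes with the same reference, aligner, duplicate marking and quality filters, so that the counts are comparable.

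3. Genotype both samples at the subclone's breakpoints. Genotyping known sites is preferable to comparing two discovery lists, since discovery filters can discard a variant seen in only one or two reads.

4. Check that the parent has its usual coverage around each locus. Review discordant pairs and, for the larger events, depth across the duplicated interval as corroboration.

5. Tabulate the coordinates, size, junction read count, local depth and genotype for each sample. Label an event as detected only in the subclone when the parent has adequate coverage and no evidence for it.

6. State the detection limit. These data argue strongly against a heterozygous duplication in most parental cells, but they can easily miss one carried by a few percent. The subclone could have descended from such a cell, so the comparison does not prove that the event arose during cloning. If that distinction matters, test the parent by junction-specific digital PCR, with subclone DNA as the positive control.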